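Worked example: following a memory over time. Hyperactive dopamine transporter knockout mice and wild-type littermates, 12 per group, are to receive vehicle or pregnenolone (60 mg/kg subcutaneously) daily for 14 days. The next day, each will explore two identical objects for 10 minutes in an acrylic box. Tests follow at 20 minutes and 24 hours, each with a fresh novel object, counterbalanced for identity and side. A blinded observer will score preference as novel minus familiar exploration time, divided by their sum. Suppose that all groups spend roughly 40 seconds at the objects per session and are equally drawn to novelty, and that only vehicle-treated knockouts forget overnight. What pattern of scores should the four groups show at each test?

The score measures how a mouse divides its attention. A mouse that remembers the familiar object spends longer at the new one and scores above zero. A mouse that has forgotten treats both as new, splits its time about evenly and scores near zero.

With hyperactive animals, we might wonder whether a low score means that they ran past the objects without learning much about them. For that to explain the result, the vehicle-treated knockouts would need to explore less during training, or so little at testing that their ratios became unreliable. Here, every group spends roughly 40 seconds at the objects in each session, which is ample for both learning and scoring. They are also equally drawn to novelty, and counterbalancing prevents a favourite object or side from producing a group preference. We can therefore read the scores as recognition memory.

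At 20 minutes, all four groups still remember. As an illustration, 28 seconds at the novel object and 12 at the familiar one would give (28 − 12)/40, or 0.4. At 24 hours, the groups that remember should still favour the new object, although ordinary fading might reduce the split to 26 and 14 seconds, giving 0.3. The vehicle-treated knockouts should spend about 20 seconds at each, with individual scores scattered on either side of zero. Their earlier success locates the problem in keeping the memory overnight, since they could evidently form it.

All four groups should therefore have similar positive scores at 20 minutes. At 24 hours, both wild-type groups and the pregnenolone-treated knockouts should remain positive, while the vehicle-treated knockouts alone fall to about zero.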